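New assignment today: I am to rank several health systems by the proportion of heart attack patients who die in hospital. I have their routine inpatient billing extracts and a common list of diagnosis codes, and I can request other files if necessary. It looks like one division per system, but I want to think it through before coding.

My denominator is whoever was billed as an inpatient. A system that bills early deaths as outpatient visits loses them from my extract and climbs the ranking unfairly. So I will request emergency deaths without admission, with infarction listed first, and add them to both deaths and cases wherever they are missing. Failing that, I will remove every stay admitted and discharged on the same date, dead or alive, from both counts in every system, accepting that this understates mortality. Either way, the original comparison goes beside the aligned one.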